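Dear student,

When two substances register at the same position, the expected one usually gets all the credit. Brain spectroscopists assign a certain magnetic resonance peak to myo-inositol. In mouse lumbar spinal cord it is probably mostly glycine, which resonates almost identically, so a rise can be misread. Averaging more peak areas would never correct the label. This brings me to your plan.

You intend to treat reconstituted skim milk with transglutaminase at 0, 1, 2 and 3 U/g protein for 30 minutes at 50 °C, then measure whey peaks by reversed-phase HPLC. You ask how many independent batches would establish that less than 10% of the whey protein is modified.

Your calculation also assumes one substance per peak, and replication cannot remove a second contributor. Whey protein is your myo-inositol, and co-eluting cross-linked products are probably your glycine. More batches could simply tighten the interval around an inflated survival figure. Unlike glycine, your interferent is unidentified, so you cannot fit it separately.

After this treatment, whey peaks can grow despite monomer loss, so no number of undiminished peaks proves preservation. First run a pilot series on non-reducing 4–20% SDS-PAGE with milk standards. Quantify whey monomers by calibrated densitometry against the heated, enzyme-free control. Then use that measurement's variation between batches to choose enough replicates to detect a 10% loss.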